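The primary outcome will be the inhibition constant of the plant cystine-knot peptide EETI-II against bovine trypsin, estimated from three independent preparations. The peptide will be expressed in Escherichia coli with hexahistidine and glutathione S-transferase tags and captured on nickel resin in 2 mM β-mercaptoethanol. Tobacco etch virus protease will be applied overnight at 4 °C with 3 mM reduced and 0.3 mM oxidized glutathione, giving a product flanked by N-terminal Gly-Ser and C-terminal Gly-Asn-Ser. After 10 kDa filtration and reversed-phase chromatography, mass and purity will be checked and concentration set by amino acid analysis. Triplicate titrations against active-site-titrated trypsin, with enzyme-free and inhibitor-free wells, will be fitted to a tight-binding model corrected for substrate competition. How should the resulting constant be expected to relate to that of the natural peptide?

Inhibition depends on the cystine knot presenting the Arg4–Ile5 reactive bond to trypsin in the correct conformation. Intact mass can confirm that three disulfides have formed but cannot establish their pairing, so a misfolded isomer could in principle weaken the apparent inhibition. This would require a large proportion of the purified material to be misfolded, which is unlikely here. EETI-II folds to its native knot unusually efficiently and tolerates considerable sequence variation. Overnight incubation in 10:1 reduced to oxidized glutathione allows incorrect disulfides to rearrange, and reversed-phase chromatography generally separates remaining isomers and intermediates from the main product.

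The titrations will also report on folding directly. Because peptide concentration is set by amino acid analysis and trypsin is active-site titrated, an equivalence point near 1:1, measured with enzyme well above the inhibition constant, will show that essentially all the peptide is active. Even 10% inactive material would shift the estimate by only roughly 10%, within the usual uncertainty of tight-binding measurements. The five additional residues lie at the termini, outside the knot and the principal contacts of the binding loop, and should have little effect on affinity.

The fitted constant will therefore be read as representative of natively folded EETI-II. It is expected to be in the nanomolar range or below and to match that of the natural peptide, under comparable assay conditions, to within roughly a few-fold.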